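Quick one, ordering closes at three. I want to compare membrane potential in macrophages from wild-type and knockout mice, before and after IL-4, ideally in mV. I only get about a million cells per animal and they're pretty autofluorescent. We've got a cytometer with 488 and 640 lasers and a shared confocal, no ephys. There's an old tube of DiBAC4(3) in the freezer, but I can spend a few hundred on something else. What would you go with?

I'd use DiBAC4(3) on the cytometer. Order a fresh vial, gramicidin, a far-red dead-cell stain such as TO-PRO-3, and NMDG if you have none. DiBAC is usually bright enough to clear macrophage autofluorescence, and flow suits your cell numbers.

Use about 40,000 cells per tube in 100 nM dye for 20 to 30 minutes, keeping time and temperature identical, and run them unwashed in the FITC channel. Gate out dead cells, which stain brightly, and subtract each group's unstained median. Low-attachment plates help, because scraping depolarises cells.

For millivolts, add about 2 µg/mL gramicidin in five buffers where NMDG replaces sodium, spanning roughly 5 to 150 mM sodium plus potassium. Voltage at room temperature is about 59 times log10 of that concentration over the internal one, assumed to be 150 mM. Calibrate each genotype and treatment separately, since IL-4 changes cell size and dye uptake, and report the values as estimates. Two conditions at eight tubes each will use about 640,000 cells per mouse.

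Pilot it on spare wild-type cells, looking for staining at least fivefold above background and a clear rise with depolarisation. If it's too dim, try 250 nM. If lifting damages the cells, use the same dye on adherent cells on the confocal, where you can also exclude autofluorescent granules.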